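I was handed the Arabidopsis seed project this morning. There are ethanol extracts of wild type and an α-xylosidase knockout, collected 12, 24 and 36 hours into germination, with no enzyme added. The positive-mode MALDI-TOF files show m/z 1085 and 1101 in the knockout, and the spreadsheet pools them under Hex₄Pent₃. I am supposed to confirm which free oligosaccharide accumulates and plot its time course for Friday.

Pooling assumes that 1101 is the potassium adduct, yet these very seeds can accumulate oxidized sugar, whose sodium adduct our TOF would not resolve from it. I need ions without metal, so I will book high-resolution negative-mode LC-MS/MS and search for both 1061.341 and 1077.336. A surviving 15.995 Da gap means oxygen. If 1077 loses 136 Da instead of 120 Da, that oxygen sits on the reducing-end residue. I will plot each confirmed form separately. Failing a run by Friday, my label for 1101 must allow either identity or both.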